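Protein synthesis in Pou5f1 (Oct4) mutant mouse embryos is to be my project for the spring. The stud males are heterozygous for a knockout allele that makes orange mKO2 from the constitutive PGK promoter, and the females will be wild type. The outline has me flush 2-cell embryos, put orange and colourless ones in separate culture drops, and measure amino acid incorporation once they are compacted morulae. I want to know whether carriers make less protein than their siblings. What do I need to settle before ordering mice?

I need to settle when to split the drops. In this mouse line, paternally inherited PGK-mKO2 is weak until the 8-cell stage, despite the promoter's reputation. A 2-cell sort would leave carriers among my controls and shrink any real difference.

I don't need the groups until the assay, so I can culture everything together and sort compacted morulae at embryonic day 2.75. That is a workable stage for this line, although how many carriers still escape notice then is unsettled.

My first cross will therefore be a pilot. I will keep embryos in individual drops, image them at day 2.75, and repeat daily through the late blastocyst stage without changing the settings. I will write down bright or dark before genotyping each by PCR.

If the morula calls match the genotypes, I will sort then. If they don't, I will genotype each assayed embryo, since my question concerns morulae. In routine runs I expect about half to glow, and a persistent shortfall will send me to genotype the dark pool. I am crossing out the 2-cell sort and booking the pilot.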